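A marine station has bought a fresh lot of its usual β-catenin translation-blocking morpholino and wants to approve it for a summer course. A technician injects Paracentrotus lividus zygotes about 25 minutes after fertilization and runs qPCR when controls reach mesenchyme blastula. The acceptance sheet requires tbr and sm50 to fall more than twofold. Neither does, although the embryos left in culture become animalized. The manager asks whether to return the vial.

Question 1. Does the result show that the lot is faulty?

No. Both genes depend on β-catenin, but in this urchin about 20 minutes of translation after fertilization is sufficient for roughly normal qPCR readings. Even a perfect morpholino cannot withdraw protein made before it arrived, so this test could reject a good reagent.

Question 2. Why can the embryos be animalized while those transcripts persist?

The lineages need different periods of production. Activating non-skeletogenic mesoderm takes up to about 6 hours, and endoderm up to about 8. A block at 25 minutes deprives both while allowing skeletogenic activation. The embryos therefore resemble those blocked from the outset.

Question 3. How should the lot be tested?

Inject it into unfertilized eggs, fertilize them, and compare tbr and sm50 with sibling controls at about 15 hours. An effective lot should all but eliminate both. Also repeat the 25-minute injection and measure foxA and gcm, which should fall more than twofold. Keep this second group because the timings come from limited photorelease evidence and are only inferred to apply to direct injection.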